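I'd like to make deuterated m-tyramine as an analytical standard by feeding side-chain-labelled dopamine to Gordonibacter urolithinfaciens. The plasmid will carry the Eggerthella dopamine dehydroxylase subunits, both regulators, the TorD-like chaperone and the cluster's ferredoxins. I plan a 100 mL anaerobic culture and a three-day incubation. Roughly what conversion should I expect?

Your parts list contains only genes whose purpose can be explained. When a system is transplanted on that basis, anything necessary but poorly understood is filtered out, and one absence can stop the whole process.

Two such genes are missing here, so expect essentially no conversion, and the waste of your labelled substrate.

They are dadhD, annotated as a helicase-domain protein, and dadhE, a hypothetical protein. However irrelevant they sound, Gordonibacter needs both, alongside dadhF–H. Without dadhD, the enzyme isn't even detectable. Without dadhE, it is made but inactive, probably through faulty maturation or electron transfer.

Let induction by dopamine set the insert's limits, and clone all of dadhA–I with dadR and dadS. Try that strain at small scale with unlabelled dopamine, measure m-tyramine by LC–MS/MS over your three days, and use that yield to size the labelled batch.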